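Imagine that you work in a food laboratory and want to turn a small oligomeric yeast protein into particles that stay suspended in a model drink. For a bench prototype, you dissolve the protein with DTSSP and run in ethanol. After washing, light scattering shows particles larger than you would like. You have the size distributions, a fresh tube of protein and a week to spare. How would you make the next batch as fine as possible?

Take the DTSSP out of the ethanol step, and add it only once the particles are back in aqueous buffer. You might expect an early crosslinker to freeze them while they are small, but more of it can give you larger particles. The likely explanation, still untested, is that ethanol crowds the proteins and the crosslinker makes their passing contacts permanent. Adjusting the ethanol ratio tends to achieve much less.

Here is the procedure. Start with 1 mL of protein at about 3 mg/mL in phosphate-buffered saline. Stir at 600 rpm at room temperature while adding 4 mL of absolute ethanol at 1 mL per minute. Centrifuge at 15,000 × g for 15 minutes, and sonicate the pellet into 1 mL of amine-free buffer. If you want a coating, include about 3 mg/mL of the coating protein here, so that core and shell are fixed together.

Now bring in the DTSSP, at 5 mM, and stir for an hour at 4 °C. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes. Centrifuge at 20,000 × g for 30 minutes at 4 °C, and sonicate into buffer. Think of roughly 200 nm as a guide, with coated particles a little larger.

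Will your yeast protein behave this way? The evidence covers one protein and one crosslinker, and lysine content, pH and concentration could all matter. So compare replicate batches made each way, in the same aqueous buffer, and use electron microscopy to tell large particles from clumps. Try one lower and one higher ethanol ratio, since the ratio may matter more near the precipitation threshold. Measure recovery, too. If your unfixed cores dissolve, use the smallest early dose that saves them. Finally, run a reducing gel to confirm that the particles come apart into monomers.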